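What else, besides the property it is named for, can raise a score?

On oil-misted agar, the halo around a bacterial colony is taken to show surfactant strength. But a far-travelling surfactant also makes a broad halo. A strain with a more active extract can lose the contest, probably because its poorly soluble peptides stay close by.

When children memorize answers to sums, recall is taken to show what delay has cost. But answers to short sums stick better, possibly because there are fewer subtotals to confuse them with. A long-delay condition rich in these hides forgetting. Each score thus favours cases with an unrelated advantage.

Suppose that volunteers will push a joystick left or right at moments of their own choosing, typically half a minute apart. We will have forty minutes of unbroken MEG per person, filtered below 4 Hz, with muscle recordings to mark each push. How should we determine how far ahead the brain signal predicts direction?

A lead time measured on a smooth signal may owe its length to the smoothness. Like the surfactant's mobility or the sum's ease, this helps the score without supplying the property of interest. Simple models show how: looking back from pushes omits all the similar states that faded without one, while the retained states stay distinguishable for a period set by the relaxation time. Accuracy can rise long before a choice that the signal cannot forecast.

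Build the analysis on past-only windows cut at regular times, regardless of pushes. Label each left, right or nothing within several horizons, keeping natural frequencies. On held-out blocks, measure the reduction in log loss against a model without MEG, scoring direction and timing separately. For any push-aligned curve, label permutation is insufficient, so simulate the measured dynamics with randomly gated pushes. These steps are not yet validated on recordings and need ample data. Claim prediction only at horizons where the forward test succeeds.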